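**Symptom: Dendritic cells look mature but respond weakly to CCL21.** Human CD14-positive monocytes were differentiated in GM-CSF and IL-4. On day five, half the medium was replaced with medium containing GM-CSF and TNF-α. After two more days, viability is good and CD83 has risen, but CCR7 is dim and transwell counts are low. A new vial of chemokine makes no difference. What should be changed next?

**Likely cause:** The half change left IL-4 behind. Even 1 ng/mL suppresses CCR7 during TNF-α maturation, although CD83 can still appear.

**Remedy:** Before maturing the next batch, pellet all cells, including floaters, and wash two or three times in plenty of cytokine-free RPMI. Culture for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4.

**Check:** Evidence is limited and donors differ, so compare CCR7 and migration against the same donor's cells kept in IL-4.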